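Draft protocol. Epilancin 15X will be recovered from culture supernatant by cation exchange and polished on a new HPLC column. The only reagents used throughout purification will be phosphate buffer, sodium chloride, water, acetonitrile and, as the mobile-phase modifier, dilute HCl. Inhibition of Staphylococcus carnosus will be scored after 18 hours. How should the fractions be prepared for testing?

Comments. Charged molecules keep counterions from chromatography, which can alter their measured activity. Epilancin 15X purified with trifluoroacetic acid looks much too weak, for unknown reasons, and needs at least three lyophilizations from 2 mM HCl. That problem requires contact with trifluoroacetate, however, and your reagents include none. This peptide will already be the chloride, so ordinary preparation is right.

1. Dilute the fractions with enough water to freeze well, and lyophilize once.
2. Dissolve the solid in sterile water and measure its concentration.
3. Test twofold dilutions from 20 to 0.01 µM.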